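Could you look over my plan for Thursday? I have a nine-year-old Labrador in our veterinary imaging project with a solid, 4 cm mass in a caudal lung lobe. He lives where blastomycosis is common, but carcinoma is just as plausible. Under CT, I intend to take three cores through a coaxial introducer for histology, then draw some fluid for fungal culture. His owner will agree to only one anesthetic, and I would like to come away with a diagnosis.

Put part of that fluid in formalin for a paraffin cell block, even if the cores look excellent. After the last core, attach a 10 mL syringe to the introducer and aspirate before withdrawing. Set aside the sterile culture portion and fix the rest. Cores can miss tumor that suction collects, and culture cannot detect it. Although weaker alone, the block may roughly halve missed cancers in people. That evidence is limited and may not transfer to dogs, so log each specimen against the eventual diagnosis. Malignancy in either counts as positive.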